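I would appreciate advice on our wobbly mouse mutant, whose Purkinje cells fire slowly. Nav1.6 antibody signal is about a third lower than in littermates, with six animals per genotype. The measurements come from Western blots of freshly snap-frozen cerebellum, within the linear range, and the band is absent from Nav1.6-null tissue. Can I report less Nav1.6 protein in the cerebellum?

Yes, provided the difference holds across animals. Apparent Nav1.6 deficits need confirming with glyoxal and a better antibody when they come from paraformaldehyde-fixed sections, where channel-containing initial segments can look empty. Your tissue was never fixed, and your band is specific and quantifiable, so analyze it normally. Subtract background, normalize each band to total lane protein, average technical replicates, and compare genotypes using one value per mouse. Report the difference and its confidence interval as total cerebellar Nav1.6, since a lysate cannot assign the change to Purkinje initial segments.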